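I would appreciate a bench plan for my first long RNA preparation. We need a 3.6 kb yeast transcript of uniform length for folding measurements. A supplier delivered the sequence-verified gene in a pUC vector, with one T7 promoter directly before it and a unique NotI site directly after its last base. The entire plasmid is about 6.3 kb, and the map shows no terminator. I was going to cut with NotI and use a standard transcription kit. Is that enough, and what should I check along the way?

Your plan is suitable. Long T7 transcripts from pUC vectors need a different design when they extend through the replication origin, which can stop roughly half the polymerases. Your NotI site directly follows the gene, so transcription ends before the origin and you can use the plasmid as supplied.

1. Digest enough plasmid with NotI for both a pilot and the main reaction. You need no terminator, because the polymerase runs off the cut end.

2. Run a little of the digest beside uncut plasmid on an agarose gel. Look for a single linear band at 6.3 kb. If circular DNA remains, digest again, since it allows transcription to continue past the intended end.

3. Purify the DNA on a cleanup column, elute it in RNase-free water, and measure its concentration. The backbone can stay attached, because it lies outside the transcribed region.

4. Set up one small reaction using the kit's recommended template amount, temperature and incubation time. Use RNase-free tubes and tips, and run the kit's control template alongside it.

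5. Treat the products with DNase, then purify them by a method suited to long RNA, such as lithium chloride precipitation.

6. Heat a sample in denaturing loading buffer and run it on a denaturing agarose gel with an RNA ladder. Expect one band near 3.6 kb. A downward smear suggests degradation, while longer products should prompt another look at the digest. Any gene can contain a stop of its own, which would appear as a distinct shorter band.

7. If the pilot is clean, scale up with the same reagent proportions, and repeat the DNase treatment, purification and gel check.

8. Measure the RNA concentration and store single-use aliquots at −80 °C until you begin the folding measurements.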